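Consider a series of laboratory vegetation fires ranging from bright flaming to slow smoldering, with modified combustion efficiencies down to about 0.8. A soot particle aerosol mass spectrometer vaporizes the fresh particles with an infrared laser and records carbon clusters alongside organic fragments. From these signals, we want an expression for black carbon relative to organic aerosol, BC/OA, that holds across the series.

Write the nitrate-equivalent cluster signal as L + H, where L covers C₁⁺–C₄⁺ and H covers C₅⁺–C₂₅⁺. Ordinary soot contributes mainly to L. Smoldering smoke adds heavily to H, especially C₅⁺, apparently because organics char in the laser.

Define f = H/(L + H). The total is then L/(1 − f). When f nears 0.9, as it can during smoldering, the total becomes 10L without any additional soot. The excess vanishes with the laser off, so subtracting that mode leaves it intact. We must therefore discard H, including C₅⁺, in every burn:

BC = L/(RIE × CE).

Here CE is collection efficiency, and the relative ionization efficiency RIE must also be calibrated on L. Obtain L by high-resolution fitting, scaling C₁⁺ from C₃⁺ by the calibrant's ratio. Divide BC by concurrent laser-on OA.

This argument assumes that char adds little to L, and the evidence is narrow. Test your ratio against thermal-optical elemental carbon divided by 1.8 times vapor-corrected organic carbon. Agreement supports BC/OA, though not absolute mass.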